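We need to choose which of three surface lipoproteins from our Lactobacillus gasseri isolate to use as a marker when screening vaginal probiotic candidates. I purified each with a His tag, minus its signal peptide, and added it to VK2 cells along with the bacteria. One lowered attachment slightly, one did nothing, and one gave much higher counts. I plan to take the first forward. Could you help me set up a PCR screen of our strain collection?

Hold off on primers, because you may be discarding your best candidate. A recombinant adhesin can stick back onto bacteria and tether them to host cells, sometimes raising attachment tenfold or more. Your counts would then reflect bridging minus competition, which cannot rank the proteins. Removing the signal peptide does not necessarily prevent this.

First, measure each protein's binding to VK2 cells and, separately, to intact bacteria by flow cytometry, against antibody-only controls. For any that binds both, use a predicted structure to express the ligand-binding domain alone, starting by dropping the N-terminal region. Accept the fragment only if it still binds VK2 cells and gives background signal on bacteria.

Then compare fragment, full-length protein and an irrelevant protein at 0.1–10 µg/ml, added with the bacteria for an hour. Go higher if the fragment has not saturated the cells. Divide bacteria per cell by the irrelevant-protein value. A ratio above one for the full-length protein and below one for its fragment supports bridging and a role in attachment. Choose your PCR target from the validated competitors that inhibit, confirming by deletion and complementation where feasible.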